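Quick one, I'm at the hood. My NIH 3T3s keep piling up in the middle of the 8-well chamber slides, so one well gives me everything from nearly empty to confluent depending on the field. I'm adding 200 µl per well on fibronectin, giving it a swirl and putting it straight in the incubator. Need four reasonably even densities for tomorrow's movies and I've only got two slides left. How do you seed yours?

Skip the swirl, since it sweeps cells into the middle. Use more medium too, because 200 µl leaves a shallow layer that moves cells around easily. Go for 300 µl in ibidi wells or 400 µl in Lab-Tek style wells.

Make a good single-cell suspension and prepare each density in its own tube at the final concentration. For tomorrow, try 5,000, 10,000, 25,000 and 50,000 cells/cm², which should span sparse to nearly confluent. Multiply by the well area, which is 1 cm² for ibidi and about 0.7 to 0.8 cm² for Lab-Tek.

Remove the fibronectin or rinse just before seeding, remix the tube, and add the whole volume in one gentle go. Leave the slide covered on a level bench, away from hood vibration, for 15 to 20 minutes so the cells settle and grip before warming currents can move them. Then carry it flat to the back of the incubator.

Seed just one slide now, with two wells per density, and check it under the microscope straight away. If it's patchy, pipette gently to remix before they attach. Look again in an hour, keeping the second slide and spare cells for a redo. If some unevenness remains tomorrow, film away from the walls and use each field's own cell count as its density.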